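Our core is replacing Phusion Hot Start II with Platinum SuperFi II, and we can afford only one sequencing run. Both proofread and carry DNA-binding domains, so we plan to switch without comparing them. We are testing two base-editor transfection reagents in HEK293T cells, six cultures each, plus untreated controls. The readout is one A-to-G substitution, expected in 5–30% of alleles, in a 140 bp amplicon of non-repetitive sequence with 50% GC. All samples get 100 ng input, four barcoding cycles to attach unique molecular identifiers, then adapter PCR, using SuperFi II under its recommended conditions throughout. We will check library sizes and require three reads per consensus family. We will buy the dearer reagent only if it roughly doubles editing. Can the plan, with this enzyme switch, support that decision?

Let's start with the edited base in the genomic DNA. The editor first turns adenine into inosine, which can stall some proofreading polymerases, but repair and replication in dividing HEK293T cells convert it to an ordinary G:C pair. The lasting edit you care about is therefore normal DNA.

Next it has to be copied and tagged. Could SuperFi II favor one allele? They differ by one base in 140 bp of non-repetitive sequence at 50% GC, so there is little basis for selective amplification or slippage. The new enzyme might tag fewer molecules overall, but 100 ng is about 30,000 haploid genomes. Even if only 1,000 original copies survive tagging and the three-read filter, 5% editing carries a sampling error of about 0.7 percentage points per culture, well below the five-point gap a doubling would create.

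Four barcoding cycles can give one original molecule several identifiers, so family counts will overstate independent molecules. That happens to both alleles alike, though, and your real replicates are the six cultures.

Could an A become a G along the way? An error during barcoding can survive consensus, and differences between enzymes might matter if you were hunting very rare variants. Here, even a pessimistic 0.1% background is fiftyfold below your lowest expected signal, and the untreated controls will show it. Proofreading could rewrite an allele-specific primer, but you are reading a base between the primers. Template switching has no second variant to scramble, and consensus should outvote occasional swapped identifiers.

Finally, primer dimers could eat up your only run, but the size check will expose those, or failed amplification, beforehand. And since every sample gets the same enzyme, nothing in the decision depends on matching Phusion.

So yes, the plan can support the purchase decision. Switch to SuperFi II and run it as designed.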